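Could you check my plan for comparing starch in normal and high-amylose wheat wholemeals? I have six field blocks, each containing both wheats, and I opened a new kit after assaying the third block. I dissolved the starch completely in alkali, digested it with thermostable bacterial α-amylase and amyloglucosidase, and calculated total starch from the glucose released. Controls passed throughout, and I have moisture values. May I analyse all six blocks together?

Hasty pooling can mistake an enzyme difference for a flour difference when resistant starch is measured. There, changing the pancreatic α-amylase lot can double wholemeal readings and distort ratios while controls stay steady.

You dissolved all the starch and used no pancreatic enzyme, so that concern does not apply. Combine the blocks as planned. Convert to dry weight, calculate the difference between wheats within each block, and report the mean difference ± 2.571 × SD/√6 as its 95% confidence interval, where SD is the standard deviation of those six differences.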